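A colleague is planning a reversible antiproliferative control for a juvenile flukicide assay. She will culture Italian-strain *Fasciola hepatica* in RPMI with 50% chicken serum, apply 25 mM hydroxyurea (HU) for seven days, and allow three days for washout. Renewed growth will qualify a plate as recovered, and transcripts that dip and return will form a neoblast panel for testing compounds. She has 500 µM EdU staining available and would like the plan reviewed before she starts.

The treatment will suppress proliferation, cutting labelled nuclei roughly sevenfold, but it should not be described as reversible. Three days after washout the worms are about a fifth larger in area and labelled nuclei are still scarce. Her plates would pass without having recovered, and her panel could exclude genuine neoblast genes.

She should build the panel without HU. After culturing worms with and without 50% chicken serum, she should verify that serum raises the presumed markers *nanos* and *ago-2* at four days and gives several times more labelled nuclei after seven days in EdU. Genes raised by serum then need to co-localise in situ with a 24-hour EdU pulse, since serum withdrawal halts growth broadly and longer labelling can include differentiated descendants. Some genes may escape this screen because a few cells still label without serum.

Separately, she should calibrate the control. At the end of exposure and three and seven days after washout, she should pulse with EdU for 24 hours and measure both markers, always against age-matched untreated worms. The outcome determines the next step.

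- If labelling and markers both return, she can call that regimen reversible and require panel genes to rebound.
- If both stay low, her first attempt should be a lower dose, with the same checks. Effects on growth and labelling appear from 10 mM, but a dose that reverses has yet to be identified. If she keeps 25 mM, she can try choosing genes that drop and stay down with the markers, confirming each in situ because that filter is unproven.
- If markers persist while labelling is absent, she should choose genes by co-localisation in untreated worms and use no HU filter.

Is this certain to deliver a reversible control? No, the titration may never find one, and the serum screen, though practicable, has no demonstrated advantage over HU. She should proceed with 25 mM as a suppression control only, and remove both the growth criterion and the rebound requirement.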